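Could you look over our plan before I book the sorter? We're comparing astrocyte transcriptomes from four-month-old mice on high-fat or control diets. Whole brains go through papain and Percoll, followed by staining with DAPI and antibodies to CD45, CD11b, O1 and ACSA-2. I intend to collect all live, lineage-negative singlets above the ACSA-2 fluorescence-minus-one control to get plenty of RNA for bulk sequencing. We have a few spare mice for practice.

The change that matters most is to collect only ACSA-2-high cells. Your control shows where staining begins, but above it lies an intermediate population that adds neuronal and endothelial RNA. Your lineage panel targets neither. Although most adult neurons die during preparation, pieces without nuclei can retain RNA and look alive by DAPI.

Keep your existing exclusions, since oligodendrocytes and myeloid cells can also pick up ACSA-2 antibody. With the spare mice, draw one gate around the bright population and another around the intermediate one. Display each on forward versus side scatter, and let the difference guide your boundary.

Next, run qPCR on high-only cells, high-plus-intermediate events and unsorted suspension. Measure Slc1a2 and Aqp4 for astrocytes, Tubb3 and Snap25 for neurons, and Pecam1 and Tie1 for endothelium. Expect the last four to be very low in the high-only tube, and raise the boundary if they aren't. The supporting marker evidence is limited, so this pilot tells you how large the effect is in your hands.

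Apply identical criteria to both diets. You may sacrifice some dim astrocytes, so check that diet doesn't shift the staining.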